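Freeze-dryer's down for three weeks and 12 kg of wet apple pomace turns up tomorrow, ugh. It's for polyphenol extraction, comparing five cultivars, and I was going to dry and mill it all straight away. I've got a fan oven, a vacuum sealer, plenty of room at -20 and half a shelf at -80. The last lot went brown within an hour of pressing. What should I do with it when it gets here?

Vacuum-seal it in thin packs and freeze it immediately, then freeze-dry when the machine is back. Three weeks at -20 is fine for this comparison. The browning is polyphenol oxidase consuming the compounds you want, so speed, cold and excluding air matter most.

Label bags today, and ask the supplier to bag each cultivar as it is pressed and send it on ice. On arrival, keep everything chilled, quickly mix each cultivar and pack 300 to 500 g portions flattened to 1 to 2 cm. If juice gets pulled into the sealer, firm the packs up in the freezer first. Keep the time from pressing to freezing similar and record it, because cultivars brown at different rates.

Use the -80 to freeze a few packs at a time, and spread the others in single layers at -20 straight away. Don't stack them until solid or load all 12 kg into the -80, which would warm it. Keep three or more 50 g samples per cultivar at -80 as your analytical reference, and pack these first, using liquid nitrogen or dry ice if available.

Freezing only pauses the enzyme, and thawed pomace browns very quickly. When the dryer is ready, break up the slabs and load them still frozen, then mill and store the powder airtight, dark and cold. I'd skip ascorbate and sulfite, since both interfere with Folin and antioxidant assays.

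If you need results sooner, grind some frozen and drop it directly into cold 70 to 80% acetone or methanol with 1% formic acid, at about 10 mL per gram. Extract twice, and oven-dry a separate portion to express results by dry weight.

Use the fan oven for the bulk only if freezing falls through. Thin layers at about 60 °C will work, but expect losses that may differ between cultivars.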